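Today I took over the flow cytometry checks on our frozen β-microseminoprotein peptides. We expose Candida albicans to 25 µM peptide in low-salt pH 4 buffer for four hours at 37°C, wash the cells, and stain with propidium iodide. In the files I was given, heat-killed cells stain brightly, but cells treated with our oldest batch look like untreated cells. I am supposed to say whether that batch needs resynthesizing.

I cannot condemn it yet. Trace calcium probably binds these peptides in storage and blocks killing whatever the readout, even in acidic buffer without added calcium. I will premix the batch with 25 µM EDTA and run it beside EDTA alone and fresh peptide plus EDTA. Percent killing is 100 × (1 − unstained fraction with both / unstained fraction with EDTA alone), which I will confirm by plating. I will reorder only after repeated failure, including at 50 µM EDTA, while fresh peptide kills and matching EDTA controls stay viable.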